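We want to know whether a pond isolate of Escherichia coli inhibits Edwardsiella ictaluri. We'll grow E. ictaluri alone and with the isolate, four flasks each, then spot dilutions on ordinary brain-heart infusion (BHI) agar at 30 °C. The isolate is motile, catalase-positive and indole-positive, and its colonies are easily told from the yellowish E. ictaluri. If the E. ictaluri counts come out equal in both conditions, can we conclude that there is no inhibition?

Most reviewers would ask about counting the wrong species, but your distinguishable colonies answer that.

My concern is that the partner travels onto the counting plate in only one arm of the experiment. Where a medium is mildly hostile, solitary cells may fail while those beside a detoxifying neighbour survive. A treatment that supplies such neighbours changes the fraction of cells detected, as well as any effect it has on their number.

Here the hazard is probably peroxide in the agar, and your isolate carries an enzyme that destroys it. The controls could be undercounted while E. ictaluri from the mixed flasks is rescued. A real fall in the flask might thus be cancelled by better recovery on the plate. So no, equal counts wouldn't exclude inhibition, and you might discard a useful antagonist.

The rescue is untested, but E. ictaluri can grow as uncountable patches on plain BHI agar, and bovine liver catalase restores individual colonies. Give every counting plate 100 U/mL, adding freshly dissolved, filter-sterilized enzyme once the agar has cooled to 45–50 °C. Confirm beforehand that a pure culture gives roughly tenfold fewer colonies at each tenfold dilution, then spot both arms on the same batch. Should the E. coli overgrow the spots, add a selective agent along with the catalase, and check its recovery against agar with catalase alone.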